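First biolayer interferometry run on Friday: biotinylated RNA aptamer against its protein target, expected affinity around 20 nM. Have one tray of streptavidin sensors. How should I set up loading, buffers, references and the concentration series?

Load the aptamer lightly and run a twofold protein series from 200 to about 6 nM, with a fresh sensor for each concentration. On an eight-channel instrument, that leaves one aptamer-loaded sensor in buffer for drift subtraction and one unloaded sensor in 200 nM protein to check sticking.

Use the aptamer's selection buffer plus 0.02% Tween-20 and 0.1 mg/ml RNase-free BSA. Failing that, start with 20 mM HEPES pH 7.4, 150 mM NaCl, 5 mM KCl and 2 mM magnesium chloride, with the same additives. Fold the RNA without magnesium at 80 °C for three minutes, cool, add magnesium and leave for 15 minutes. Match the buffer in every well, especially glycerol from the protein stock.

Hydrate sensors for at least ten minutes, and use 200 microlitres per well at 25 °C and 1000 rpm. Load 10 to 25 nM RNA to about 0.3 nm, then allow 120 seconds for baseline, 300 for association and 600 for dissociation. Use the same well for baseline and dissociation to minimise jumps, and fit globally to a 1:1 model.

Before committing the tray, test one loaded and one unloaded sensor at 200 nM. Load more if the signal is weak, or add biocytin blocking and more BSA if the blank binds. A scrambled biotinylated RNA is the best specificity control, if available.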